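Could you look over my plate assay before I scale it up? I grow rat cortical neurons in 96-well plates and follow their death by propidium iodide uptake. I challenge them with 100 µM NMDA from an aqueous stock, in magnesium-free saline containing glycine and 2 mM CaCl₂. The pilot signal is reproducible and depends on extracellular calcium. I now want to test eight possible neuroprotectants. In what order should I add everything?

Your signal arises when NMDA receptors admit enough calcium to injure the neurons, whose membranes eventually let the dye reach their DNA. The calcium and the agonist therefore both have to be available in the well.

That becomes awkward when an agonist can precipitate with calcium, as farnesyl pyrophosphate can. For that lipid, it is worth giving cells 10 minutes of exposure in calcium-free saline before adding 2 mM CaCl₂. You are using NMDA, which remains fully dissolved at 100 µM in your buffer, so the conventional order is right.

Keep calcium present from the start. Add the dye, preincubate with each candidate for 20–30 minutes, and record a baseline. Start the challenge by adding NMDA, using the exposure time and reading schedule from your pilot. Express each well's fluorescence relative to its baseline. Include unchallenged wells, wells with each candidate alone, and wells protected with the receptor antagonist AP5. Judge protection against NMDA plus vehicle on the same plate, and repeat with independent cultures.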